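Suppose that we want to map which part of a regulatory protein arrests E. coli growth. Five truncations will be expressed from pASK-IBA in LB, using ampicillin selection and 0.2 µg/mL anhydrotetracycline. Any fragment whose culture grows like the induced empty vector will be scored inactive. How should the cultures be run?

Here "inactive" means resembling a treated control. If the control's treatment is itself damaging, active samples will resemble it too. Pharmacologists face this with CLR03, a nominally inert analogue of an inhibitor, which can injure serum-free fibroblasts and so make the real compound look weak. A struggling empty-vector culture would similarly lead us to discard active fragments and misplace the domain.

In this system, timing matters, for reasons not yet known. Anhydrotetracycline added at inoculation can hold back empty-vector cells despite being harmless to plasmid-free ones. Induction at OD600 0.5 is a supported way to avoid that and still see arrest. Grow triplicates to 0.5, then give half of each inducer and half solvent. Verify that the empty vector is unaffected, and score fragments by the additional doublings lost in two hours.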